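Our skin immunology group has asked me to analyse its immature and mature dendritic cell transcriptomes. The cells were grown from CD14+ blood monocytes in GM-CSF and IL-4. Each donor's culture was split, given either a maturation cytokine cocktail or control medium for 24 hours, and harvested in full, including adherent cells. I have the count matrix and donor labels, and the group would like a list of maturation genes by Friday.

A rushed list would confuse subset differences with maturation if these were dermal digests and emigrants. There, CD1c− macrophages stay put while CD1c+ dendritic cells leave, so I would sort CD14+CD1c+ cells from both and, since published findings vary, check the spent tissue for retained macrophages.

But these are split blood-derived cultures, harvested completely. No migration step decided which cells reached either sample, so extra sorting is unnecessary. I will fit the ordinary model with donor and treatment terms and report the response to the cocktail.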